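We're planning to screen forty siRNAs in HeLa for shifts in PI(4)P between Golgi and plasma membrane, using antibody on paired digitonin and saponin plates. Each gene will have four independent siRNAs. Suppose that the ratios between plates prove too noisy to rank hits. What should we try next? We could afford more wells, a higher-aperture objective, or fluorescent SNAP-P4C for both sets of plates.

Off-target silencing is the familiar concern, but four independent siRNAs per gene let you recognise it. What strikes me is that every fallback preserves a layout dictated by your first reagent. When a tool is replaced and its constraints go unquestioned, much of the benefit of replacing it can be lost.

The antibody does need paired plates. Keep them with the probe, though, and differences in knockdown and staining between plates will still enter every ratio, possibly burying real hits.

Try SNAP-P4C on a single set. It labels Golgi, plasma membrane and endosomes simultaneously, although why it escapes the antibody's limitation is unestablished. After prewarmed 4% paraformaldehyde with 0.2% glutaraldehyde and a quench, apply 500 nM probe in 0.5% saponin and 5% BSA for 45–60 minutes on ice. Wash cold, post-fix, and calculate ratios within cells using marker-defined masks. Before screening, give control wells 100 nM inhibitor for 30 minutes: GSK-A1 should raise the Golgi-to-plasma-membrane ratio, and PI4KIIIβ-IN-10 should lower it.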